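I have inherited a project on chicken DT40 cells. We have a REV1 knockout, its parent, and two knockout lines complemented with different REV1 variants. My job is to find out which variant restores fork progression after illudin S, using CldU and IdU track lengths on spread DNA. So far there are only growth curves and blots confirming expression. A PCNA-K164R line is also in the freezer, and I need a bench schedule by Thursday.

The decision that matters most is when the IdU goes in. My instinct is to add it straight after treatment so that the tracks stay close together. But illudin S must be reduced before it alkylates DNA, and its effect on replication builds for hours after washout. An early pulse could make the knockout look healthy and both variants look like rescues. I will give up adjoining tracks to allow for that lag.

My starting schedule takes about five hours, plus spins and washes.

1. I label with 25 µM CldU for 30 minutes without drug, then wash. This is my undamaged baseline.
2. I treat with 50 ng/ml illudin S for one hour.
3. I wash and leave the cells for three hours without drug or label.
4. I label with 250 µM IdU for 30 minutes.
5. I wash with cold PBS and harvest.

During the four unlabeled hours, forks can travel far, terminate or start, so I cannot assume that neighboring tracks share a fork. I will compare the two length distributions within each sample. Since the pulses are equal, median IdU length divided by median CldU length will be my summary.

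Every line gets a vehicle control with the same gap, which should give a ratio near one. The treated parent may also stay near one, so I need the K164R line to show that the drug worked.

The three-hour figure rests on thin evidence from human fibroblasts, and slow adduct formation is an inferred explanation. Chicken cells may activate the drug at another rate. Before testing the variants, I will pilot gaps of zero, one and three hours and take the shortest that clearly separates K164R from the parent. I am wary of waiting much longer, since by around six hours fork collapse may be mixed in with slowing.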